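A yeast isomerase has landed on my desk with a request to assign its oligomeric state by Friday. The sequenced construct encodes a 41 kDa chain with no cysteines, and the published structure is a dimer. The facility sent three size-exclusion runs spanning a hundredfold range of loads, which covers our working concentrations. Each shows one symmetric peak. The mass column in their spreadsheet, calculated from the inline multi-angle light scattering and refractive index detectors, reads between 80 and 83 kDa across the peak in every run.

The obvious answer is two subunits, and I need to decide whether simple division is enough. It fails when the mass has been inferred from elution position. Shape and dissociation can then move a larger assembly to exactly where the crystal structure says a smaller one belongs. A cysteine peculiar to one strain can also make the published assembly the wrong expectation.

These masses, though, come from light scattering, so they do not rest on elution position or on the shape of any standards. Light scattering does average unresolved species, but an exchanging mixture should change its average across the peak or between loads. This value stays flat over a hundredfold range. With no cysteines in the chain, there is no disulfide to investigate either. I can take the numbers as they stand.

First, I will look over the facility's report for the usual things: steady baselines, sensible integration limits and a refractive index increment near 0.185 mL/g for an unmodified protein.

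Second, I will divide the measured mass by the sequence mass. The range runs from 80/41 = 1.95 to 83/41 = 2.02. A monomer would be 41 kDa and a trimer 123 kDa, so neither is a plausible alternative.

Third, I will copy the concentrations at the detector from the refractive index traces. The column dilutes what is injected, and these are the concentrations to which the masses apply.

Fourth, I will write that this construct is a dimer of about 82 kDa in the running buffer over that concentration range, giving the buffer composition and temperature and noting the agreement with the structure.

Some proteins simply hold one state, and this one does under the conditions we care about. I see no reason to order reductant comparisons, X-ray scattering or structure predictions, so the assignment can go out today.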